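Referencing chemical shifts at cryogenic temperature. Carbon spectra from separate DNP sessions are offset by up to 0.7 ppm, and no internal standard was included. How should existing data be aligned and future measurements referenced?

Align the existing spectra on a signal they share, and add an internal reference from now on. An offset of 0.7 ppm most likely reflects field drift, a field adjustment or an outdated reference value.

First overlay the spectra. If all peaks move equally, one correction per session is enough. If they move differently, suspect temperature or sample changes, which referencing won't remove.

For the anchor, my order of preference would be:

- A silicone plug signal near 0 ppm is best, if present, because it is independent of sample chemistry.
- Solvent peaks work when the matrix is identical, although glycerol's breadth limits precision.
- A rigid sample peak will do, provided it isn't one you are comparing.

Apply the same correction to both carbon axes in 2D spectra, doubling it for a double-quantum axis. Report the anchor and use the remaining scatter as your uncertainty.

For future sessions, calibrate a silicone plug against adamantane (38.48 ppm for the higher-shift peak, relative to neat TMS). Measure adamantane at room temperature, since it undergoes a phase transition near 208 K, then the cold plug at unchanged field and shim settings. Cooling the probe can leave a small systematic offset, but sessions will be consistent. Rerunning one old sample with that plug ties in the earlier data. State your scale, because DSS values are about 2 ppm higher.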